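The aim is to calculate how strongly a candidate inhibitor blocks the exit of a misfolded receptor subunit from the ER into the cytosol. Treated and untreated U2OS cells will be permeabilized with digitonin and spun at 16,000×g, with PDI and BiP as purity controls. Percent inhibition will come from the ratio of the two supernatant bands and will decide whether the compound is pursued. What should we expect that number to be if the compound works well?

Begin with what makes the band. In such preparations, small membranes can stay in the supernatant with their cargo even when PDI and BiP pellet completely. Write the untreated signal as F + M, where F is free extracted subunit and M is subunit carried by membranes.

Let the compound reduce F by a fraction i, and assume for now that M and extraction efficiency do not change. The treated signal is (1 − i)F + M, which gives

apparent inhibition = i × F/(F + M).

If M happened to equal F, a perfect inhibitor would score only 50%. If the compound also changed M by altering trafficking, the error could run either way. M is unknown for this subunit, so the uncleared ratio cannot be predicted.

Remove M by spinning both supernatants at 100,000×g for 30 minutes at 4°C. Blot equal cell equivalents of all fractions, confirming that the cleared samples keep Hsp90 and lack ERGIC-53, PDI and BiP. Then judge the compound on i = 1 − (cleared treated signal/cleared untreated signal).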